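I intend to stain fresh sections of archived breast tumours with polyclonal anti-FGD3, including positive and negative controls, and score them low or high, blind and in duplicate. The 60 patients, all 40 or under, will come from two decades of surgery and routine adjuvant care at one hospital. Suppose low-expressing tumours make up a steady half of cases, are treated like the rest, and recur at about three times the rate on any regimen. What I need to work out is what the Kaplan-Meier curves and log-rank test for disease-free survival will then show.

Immunohistochemistry relies on the antigen surviving fixation and storage comparably across specimens. Over two decades, older blocks might stain weakly and be scored low, linking apparent expression to older treatment and longer follow-up. However, freshly cut sections avoid the main storage loss, which affects cut slides, and substantial decay would produce an excess of low scores in the early years. The share is steady and treatment is alike, so this is unlikely to distort the comparison much.

The log-rank test works best when the hazard ratio is roughly constant and censoring is unrelated to group. Recent patients will have shorter follow-up, and regimens will have improved, but both groups span the same years and the threefold ratio holds on every regimen. Pooling eras should dilute it only slightly.

The remaining limit is the number of events. As a rough illustration, if 25% of high expressers recur during follow-up, a tripled hazard implies about 58% of low expressers, giving around 25 events among 60 patients. That provides roughly 80% power, while 15 events would provide nearer 55–60%.

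The Kaplan-Meier curves should therefore separate clearly, with the low-FGD3 curve falling faster, for example to about 42% disease-free when the high-FGD3 curve is at 75%. The log-rank test will probably be significant, with p around 0.01 at that event count, although sparse recurrences could leave it short. The hazard ratio should be near three, with a wide interval of roughly 1.3 to 7, reflecting a real prognostic association.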